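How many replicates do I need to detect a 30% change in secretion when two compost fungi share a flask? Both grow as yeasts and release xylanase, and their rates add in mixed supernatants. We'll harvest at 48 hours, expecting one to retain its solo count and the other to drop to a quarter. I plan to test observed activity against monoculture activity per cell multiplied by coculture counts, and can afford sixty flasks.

With xylanases one usually worries about the enzymes helping each other, but your additive rates cover that. Before counting replicates, consider that your null value assumes a fixed yield per cell across a large change in numbers. If yield approaches a maximum as populations grow, that null is biased, and replication only makes you more confident of a false difference.

Suppose your fungi have equal activity alone, and the declining one still makes nearly its full amount at a quarter of its density. You would predict 1.25 times one monoculture's activity and observe almost 2. That is an apparent increase approaching 60%, twice your target effect, with no influence on secretion at all. Such plateaus occur for amylase in some soil bacteria. For your xylanases this is only a suspicion, but it needs settling before a power calculation.

Spend the first flasks on finding out whether activity saturates. Five final densities in triplicate for each fungus alone would use thirty. Cover both solo and coculture counts, keep the starting xylan and 48-hour harvest fixed, and compare a proportional fit with V(n) = un/(K + n), where u is the plateau and K the density giving half of it. If all your counts lie well below K, your original null stands.

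Otherwise, use the sum of the two curves at the coculture counts. Choose the replicate number from the flask variation together with fitting and counting errors, and report the plain sum of monoculture activities as a benchmark for that prediction.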